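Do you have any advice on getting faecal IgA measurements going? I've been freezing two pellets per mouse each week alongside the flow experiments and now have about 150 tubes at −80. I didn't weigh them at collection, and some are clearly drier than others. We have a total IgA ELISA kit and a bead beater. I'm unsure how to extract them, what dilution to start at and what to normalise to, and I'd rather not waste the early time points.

Your samples should be fine. I'd normalise to dry weight, which removes the moisture differences and doesn't need collection weights. Practise on spare pellets before touching the early time points.

1. Keep one pellet frozen as a backup. Freeze-dry the other, or use a SpeedVac without heat, and weigh it in a pre-weighed tube on a balance reading to 0.1 mg or better.
2. Add cold PBS with protease inhibitors at 50 µl per mg dry weight, and soak for 15 minutes on ice.
3. Beat gently for about 30 seconds with one or two large beads. Fine beads lyse bacteria, which you don't need.
4. Spin at 12,000 g for 10 minutes at 4°C and freeze the supernatant in aliquots at −80°C.
5. Test a few extracts at 1:100, 1:1,000 and 1:10,000. I'd expect around 1:1,000 to work, depending on your kit. Run the real samples in duplicate at two dilutions and report µg IgA per mg dry faeces.

Keep each mouse's time course on one plate, balance groups across plates and include a pooled extract on every plate.

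If you can't dry the pellets, extract in a fixed volume and normalise to total protein by BCA. That is less reliable in colitis, when serum protein leaks into the gut.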